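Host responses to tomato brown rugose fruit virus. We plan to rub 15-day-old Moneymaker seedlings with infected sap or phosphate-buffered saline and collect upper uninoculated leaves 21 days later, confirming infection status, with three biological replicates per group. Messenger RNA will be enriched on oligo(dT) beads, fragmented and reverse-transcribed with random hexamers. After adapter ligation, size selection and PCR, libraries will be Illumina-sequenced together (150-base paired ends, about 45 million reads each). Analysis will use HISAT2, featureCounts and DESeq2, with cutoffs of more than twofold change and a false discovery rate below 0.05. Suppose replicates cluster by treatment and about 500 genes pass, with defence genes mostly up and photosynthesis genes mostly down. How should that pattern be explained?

A technical explanation would require a bias that tracks infection and shifts functionally related genes more than twofold. Priming, fragmentation and PCR do favour certain transcripts, but each gene is compared with itself in identically prepared libraries sequenced together, so these biases largely cancel. They are very unlikely to produce opposing defence and photosynthesis signatures.

Abundant viral RNA could also take reads from the host. However, tobamovirus RNA ends in a tRNA-like structure rather than a poly(A) tail, so oligo(dT) selection removes most of it. Any carryover will not count towards tomato genes, and DESeq2 adjusts for host library depth. Even losing half of 45 million reads would leave adequate coverage. Rubbing injury is similarly unconvincing, since controls were rubbed and different leaves were sampled three weeks later.

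The pattern is best explained as a real host response to systemic infection. Susceptible Moneymaker plants activate defence and stress pathways without containing the virus, while chloroplast disturbance, chlorosis and a shift away from growth lower photosynthesis transcripts. At 21 days, this reflects established disease, including its secondary effects on leaf development, so it does not identify direct viral targets or imply resistance. Independent RT-qPCR should reproduce the direction of most strong changes.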